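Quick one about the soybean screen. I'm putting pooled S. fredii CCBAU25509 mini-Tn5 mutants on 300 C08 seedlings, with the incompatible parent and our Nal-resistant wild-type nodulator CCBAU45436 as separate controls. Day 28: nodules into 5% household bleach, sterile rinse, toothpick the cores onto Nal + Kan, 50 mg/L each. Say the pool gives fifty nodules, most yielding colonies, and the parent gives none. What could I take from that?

The plant selects rare compatible bacteria, bleach removes surface passengers, and Nal + Kan selects occupants carrying the transposon marker. A contaminant would need to nodulate C08, resist both drugs and appear only in the pool treatment. Stray CCBAU45436 lacks the kanamycin marker, and rhizobia from seeds or water should nodulate the parent controls too, so contamination is an unlikely explanation.

You could take it that you've recovered CCBAU25509 mutants that overcome the incompatibility, probably by losing something that triggers the plant's block, such as a type III effector or its secretion. Some may be siblings, so purify them, reinoculate C08, map the insertions and remake candidate mutations to identify the responsible genes.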